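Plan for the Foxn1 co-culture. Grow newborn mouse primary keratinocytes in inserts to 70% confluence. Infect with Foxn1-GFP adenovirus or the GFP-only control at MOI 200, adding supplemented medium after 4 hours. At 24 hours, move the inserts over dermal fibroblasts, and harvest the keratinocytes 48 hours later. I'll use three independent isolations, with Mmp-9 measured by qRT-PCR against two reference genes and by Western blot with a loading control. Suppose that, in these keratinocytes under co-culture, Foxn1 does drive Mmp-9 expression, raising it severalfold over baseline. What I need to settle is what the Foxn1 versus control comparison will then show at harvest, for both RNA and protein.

Harvest falls 72 hours after infection, so the first thing to consider is whether Foxn1 will still be active then. Adenoviral expression generally begins within a day and stays strong for several days. The vector remains episomal and is lost mainly by dilution as cells divide, but primary keratinocytes infected at 70% confluence have room for only a division or so before crowding slows them. At MOI 200, that should leave ample vector in the transduced cells. Even if Foxn1 protein turns over quickly, it will be continually replaced. Loss of activity is therefore not a realistic reason to miss a severalfold effect on this schedule.

The 48 hours of co-culture are also enough for both transcript and protein to accumulate. Both arms share the viral load, GFP and exposure to fibroblasts, so those influences are included in the control baseline. The inserts keep fibroblast RNA out of the keratinocyte harvest.

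I expect Mmp-9 mRNA to be severalfold higher with Foxn1 than with GFP alone, after normalizing to the two reference genes, with the same direction in all three isolations. The Western blot should show a stronger Mmp-9 band relative to the loading control. Its fold change need not match the RNA exactly, since Mmp-9 is secreted and blots are only semiquantitative, but both RNA and protein should be clearly raised in the Foxn1 group.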